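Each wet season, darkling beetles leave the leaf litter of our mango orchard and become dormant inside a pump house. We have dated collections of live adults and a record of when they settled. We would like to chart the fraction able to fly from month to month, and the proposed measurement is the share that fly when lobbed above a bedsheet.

Consider what produces a recorded flight. Let a be the fraction able to fly, m the chance that a capable beetle tries to escape the stimulus, and w the chance that it then uses its wings. The expected fraction flying is f = a × m × w.

For tossed dormant beetles, m can be near zero. Then f is near zero even if every beetle can fly, and a larger sample will not help.

To make f informative, raise both m and w. Beetles that shelter from rain may still flee wetness while dormant, so a wet surface raises m. Surrounding it with water removes the walking route and raises w.

This leads to the design. Lay an earthen tile in a tray without touching the sides, add water to half its height, and put about 20 randomly selected adults on the wet top. Divide the number flying off within a fixed time by the number placed there, and note water entries separately. Repeat monthly until after arousal.

Because m and w remain unknown, this estimates a lower bound on takeoff ability. The response is documented in just one species, so confirm it with your own dormant adults.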